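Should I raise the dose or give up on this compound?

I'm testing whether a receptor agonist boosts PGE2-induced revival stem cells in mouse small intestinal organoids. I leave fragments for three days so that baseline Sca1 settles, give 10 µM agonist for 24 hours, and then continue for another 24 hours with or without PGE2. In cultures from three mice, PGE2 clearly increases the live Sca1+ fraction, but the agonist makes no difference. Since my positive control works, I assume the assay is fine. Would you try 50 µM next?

Keep 10 µM and move the first addition to Day 1. While you wait for the baseline to settle, you may be losing what your agonist needs. YAP drives the revival state and turns on spontaneously for roughly the first 72 hours of culture. Something that sustains YAP but cannot start it has little to work with afterward. PGE2 induces Sca1 at either age, though more strongly early, so your control says nothing certain about sensitivity to an enhancer.

Plate fragments on Day 0 and give agonist or vehicle on Day 1. Replace the treatments on Day 2, with or without PGE2. Start at 500 nM and go lower if the response is saturated. On Day 3, measure the Sca1+ percentage of live cells. Expect some background from passaging, which your four age-matched arms will account for. Run 500 µM melatonin through the same design to demonstrate that you can see potentiation.

For each mouse, work out:

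(agonist with PGE2 − PGE2 alone) − (agonist alone − vehicle)

A value reliably above zero means the effect is more than additive. Back it up with Clu expression, and use a death stain to judge toxicity, since organoids with fewer buds may simply be reversibly quiescent.

Also stain untreated cultures for nuclear YAP each day through Day 4, and make sure your dosing precedes the decline. Then compare Day 1 and Day 3 starts side by side, with identical exposure lengths, measuring active YAP and its target genes. A response only to the early start would suggest that the agonist sustains existing activity.

Until then, record your result as "no enhancement when added on Day 3; not tested during early YAP activity."

Your agonist may still prove inactive. This timing dependence rests on high-dose melatonin in mouse organoids, and an effect on YAP retention or stability is an inference. Direct YAP activators or compounds using other pathways may not need early dosing.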